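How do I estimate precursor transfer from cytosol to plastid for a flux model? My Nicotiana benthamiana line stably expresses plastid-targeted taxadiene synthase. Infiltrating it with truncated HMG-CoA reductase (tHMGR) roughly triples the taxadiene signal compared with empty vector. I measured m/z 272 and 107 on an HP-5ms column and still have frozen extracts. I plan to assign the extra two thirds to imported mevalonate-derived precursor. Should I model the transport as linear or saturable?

Your data cannot support either model until you establish that the extra signal is taxadiene. In N. benthamiana, HMGR raises an endogenous compound, with tHMGR having much the stronger effect. It comes off HP-5ms around 0.1 minute before taxadiene and produces m/z 272, 257, 122 and 107. Both your ions would count it, so you could be fitting a transport rate to a different molecule. An empty vector does not raise it and so gives no warning.

Work through the following before fitting anything.

1. Infiltrate wild-type plants with tHMGR. This matters most, because every plant of your stable line contains the synthase. Run empty-vector wild type and both of your existing treatments alongside them.
2. Analyse these and your frozen extracts in full scan, from m/z 30 to 300.
3. Plot 218, 203, 175 and 147 over 272 and 122. If the first four crest early, compare that part of the peak with the wild-type tHMGR extract and a taxadiene reference.
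4. If both compounds are there, combine wild-type tHMGR extract with extract from your empty-vector synthase line. Change the ramp or column until you see two separate peaks, then rerun the samples.
5. Use only the peak that matches taxadiene throughout its spectrum and disappears without the synthase. A gain counts only if that peak increases.
6. If the peaks stay fused, leave the tHMGR effect undetermined. Do not just subtract the wild-type area, because the synthase might alter how much host compound accumulates.

If resolved taxadiene is unchanged, this experiment gives no evidence of extra import. That would be unsurprising, since a plastid synthase is fed mainly by the methylerythritol phosphate pathway. It would not prove that exchange is zero, as some mevalonate contribution remains possible. Mevalonate inhibitors will not settle that cleanly either, because they also stunt the plants.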